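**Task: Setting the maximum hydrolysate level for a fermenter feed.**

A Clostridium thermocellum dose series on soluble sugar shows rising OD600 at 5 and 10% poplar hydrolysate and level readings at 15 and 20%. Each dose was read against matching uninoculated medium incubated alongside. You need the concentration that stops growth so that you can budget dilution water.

Level readings arise when cells fail to grow or when fading medium cancels their added turbidity. Wild-type and tolerant strains can both lighten this liquor enough to read negative, so your apparent ceiling may be too low. The error's size is poorly established.

Before budgeting water, repeat the series. At inoculation and afterward, read each sample and its own freshly spun supernatant against water, at equal dilution and path length. Subtract supernatant from whole culture. Accept a dose as stopping growth, for the period tested, only if that difference stays within replicate noise of its starting value and washed-pellet protein agrees.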